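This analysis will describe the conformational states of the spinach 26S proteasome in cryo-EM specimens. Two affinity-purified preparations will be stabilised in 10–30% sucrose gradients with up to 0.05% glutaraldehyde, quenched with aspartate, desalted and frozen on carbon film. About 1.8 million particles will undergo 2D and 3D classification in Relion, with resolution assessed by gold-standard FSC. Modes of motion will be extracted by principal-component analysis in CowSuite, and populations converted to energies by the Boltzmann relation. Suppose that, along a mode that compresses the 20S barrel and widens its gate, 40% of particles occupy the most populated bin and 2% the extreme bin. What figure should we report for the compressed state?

The Boltzmann conversion compares two bins from the same specimen, so the particle total cancels and the difference is kT ln(40/2), or 3.0 kT, for bins of equal width. Anything that treats the two conformations differently will not cancel.

Specimen preparation is the clearest example. Glutaraldehyde can trap one conformation preferentially, and carbon adsorption can favour some shapes. A twofold bias would move the result by 0.7 kT, and a sevenfold bias by about 2 kT. Biases of a few fold are plausible, which would matter for a claim about proteasomes in solution. Your stated aim, though, is to describe the cryo-EM specimens, and there these effects are part of what you are measuring.

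You might also worry that the analysis has generated the motion, since principal-component analysis always returns modes and noise spreads particles into the tails. However, 2% could amount to as many as 36,000 particles, fewer after cleaning, which should be enough to reconstruct and inspect. Noise is unlikely to produce coordinated barrel compression and gate widening with sensible protein density, and a magnification error would scale the whole particle. Gold-standard FSC alone does not validate the mode, so check that the extreme bin shows the change in each preparation when refined against a consensus reference. Misassignment is more likely to blur the occupancy than to invent the conformation, and it argues for quoting only one significant figure.

I would report the compressed extreme as 2% of analysed particles, with an apparent energy about 3 kT above the most populated bin. That is roughly 7 kJ/mol (1.7 kcal/mol), assuming a temperature between 4 and 25°C, which you should state along with the binning. Label it as a population-derived difference in the crosslinked, carbon-supported specimen, since it measures neither an activation barrier nor the equilibrium in solution.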